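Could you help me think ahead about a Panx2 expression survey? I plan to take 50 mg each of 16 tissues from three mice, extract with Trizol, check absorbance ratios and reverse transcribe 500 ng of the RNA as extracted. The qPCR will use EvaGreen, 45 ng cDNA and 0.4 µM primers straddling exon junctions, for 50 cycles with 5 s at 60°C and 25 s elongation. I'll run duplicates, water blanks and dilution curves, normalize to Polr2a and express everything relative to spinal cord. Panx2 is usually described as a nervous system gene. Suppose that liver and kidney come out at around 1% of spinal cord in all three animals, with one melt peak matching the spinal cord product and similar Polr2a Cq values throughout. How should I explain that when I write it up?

A level of 1% corresponds to about 6.6 cycles later than spinal cord, so the question is whether something besides transcript could supply that signal. Without DNase treatment, Trizol extracts can retain genomic DNA. This error would not cancel: carryover varies by tissue, matters more where transcript is scarce, and is invisible to water blanks.

However, primers straddling exon junctions lack a continuous binding site in the gene. Genomic DNA would have to misprime efficiently and yield a product melting like the spliced one, or contain an intronless copy, which there is no reason to suspect. The single matching peak in all three animals makes this unlikely and also argues against primer dimers. A no-RT reaction would document the point.

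Normalization could also mislead if Polr2a differed between tissues, but its similar Cq values at equal RNA input leave little room for that, and the dilution curves cover amplification efficiency.

The result should be written up as genuine, low-level expression: spliced Panx2 mRNA is reproducibly detected in liver and kidney at about one hundredth of the spinal cord level, normalized to Polr2a. Panx2 is thus strongly enriched in nervous tissue without being restricted to it. Whole-tissue RNA does not establish which cells express it or how much protein they make.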